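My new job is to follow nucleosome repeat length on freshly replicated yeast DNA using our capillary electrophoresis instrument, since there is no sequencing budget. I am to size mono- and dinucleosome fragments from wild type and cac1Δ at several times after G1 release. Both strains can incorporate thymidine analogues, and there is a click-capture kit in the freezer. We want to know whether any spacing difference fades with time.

The kit is tempting, but EdU at a dose wild type tolerates can trip the checkpoint and derail S phase in cac1Δ. I would be sizing stressed chromatin, whatever the instrument. That warning is only qualitative, though cultures with and without EdU would let me test it.

I will grow both strains heavy on ¹³C₆,d₇-glucose and ¹⁵N-ammonium sulphate, switch to light medium during arrest, and release without analogue. CsCl gradients will separate each MNase digest into replicated heavy-light and unreplicated heavy-heavy DNA, which I can dialyse and size side by side.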